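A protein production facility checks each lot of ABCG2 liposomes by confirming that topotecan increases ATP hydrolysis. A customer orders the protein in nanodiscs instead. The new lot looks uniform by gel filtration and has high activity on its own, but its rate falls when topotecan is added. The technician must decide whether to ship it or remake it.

**Does the fall show that the lot is defective?**
No. Empty ABCG2 cycles faster in discs, overtaking the topotecan-loaded cycle, which is probably limited by slow closure. The substrate's effect reverses, making the liposome criterion misleading.

**Can anything still stimulate these discs?**
Yes. Their baseline is not a maximum, and the smaller estrone-3-sulfate should raise it.

**What should the technician do?**
Compare vehicle, 50 µM estrone-3-sulfate and a known inhibitor, expecting stimulation and suppression respectively. Because the reversal is sparsely documented, confirm it in an independent lot before rewriting the specification.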